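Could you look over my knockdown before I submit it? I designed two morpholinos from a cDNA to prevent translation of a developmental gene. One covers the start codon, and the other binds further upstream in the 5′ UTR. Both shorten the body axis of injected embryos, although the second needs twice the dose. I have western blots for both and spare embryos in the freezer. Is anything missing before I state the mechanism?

You still need to find out whether either oligo disturbs splicing, which could produce the same blots.

Begin by aligning both targets to the genome, because 5′ UTRs can contain introns that a cDNA conceals. An oligo lying entirely in an internal exon may cause its omission, whether or not it covers the start codon. One bridging two exons may keep the intervening intron in the message, even with only a dozen or so consecutive bases paired. Nobody knows how often that happens, as the evidence is narrow.

Next, extract RNA at each oligo's phenotyping dose and from control-injected siblings. Treat it with DNase and run RT-PCR from the exons on either side of the suspect exon or junction, including tubes without reverse transcriptase. Add an intronic primer if the intron is long. Look for products shortened by an exon or lengthened by an intron, and sequence those enriched by treatment.

Also measure the correct transcript against a reference, because decay can hide faulty ones, and examine splicing in close paralogues. Then state the mechanism separately for each oligo.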